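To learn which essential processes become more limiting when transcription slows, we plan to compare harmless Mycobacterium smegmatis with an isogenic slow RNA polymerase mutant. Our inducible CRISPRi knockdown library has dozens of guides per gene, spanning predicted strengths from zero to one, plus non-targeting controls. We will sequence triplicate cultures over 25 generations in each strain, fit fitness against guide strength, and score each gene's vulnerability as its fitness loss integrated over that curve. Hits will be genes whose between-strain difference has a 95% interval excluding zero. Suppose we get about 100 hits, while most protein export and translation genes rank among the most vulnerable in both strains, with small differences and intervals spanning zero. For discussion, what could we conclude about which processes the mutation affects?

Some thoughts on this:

A slow polymerase mutant probably grows more slowly, which could distort depletion across the whole library. Comparing strains per generation against non-targeting controls should remove most of that effect, so I would not discount the hits on those grounds. Chance matters somewhat more. Several hundred essential genes tested with 95% intervals could yield a few dozen false hits, and testing the whole genome could yield more. I would therefore trust several genes in one pathway shifting together above any isolated hit.

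The export and translation genes are harder to read. It is tempting to call them unaffected, yet they are already among the most vulnerable in the parent. If a weak guide nearly stops growth, stronger guides can add little, and the curve lies at its floor over most of the strength range. Sequencing imposes a floor too, since a clone growing at half speed falls behind by 12.5 doublings over 25 generations, roughly 6,000-fold, leaving few reads.

Now suppose the mutation halves the knockdown needed to stop growth, moving that threshold from a strength of 0.10 to 0.05. Treating the curve as a step, integrated loss rises only from 0.90 to 0.95. The same twofold sensitization in a tolerant gene, from 0.8 to 0.4, raises it from 0.2 to 0.6. Dozens of guides help less than I would hope, because only the weakest few sample the informative range. A real change could easily produce a small difference with an interval spanning zero.

I would conclude that processes with consistently increased vulnerability probably become more limiting in the mutant, but that the list may omit some of those most affected. Export and translation remain unresolved. I am fairly confident the score could hide changes there, though that does not show they exist. Before calling either unaffected, I would compare the same weak guides between strains, using only those that leave the parent with an intermediate fitness and ample reads.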